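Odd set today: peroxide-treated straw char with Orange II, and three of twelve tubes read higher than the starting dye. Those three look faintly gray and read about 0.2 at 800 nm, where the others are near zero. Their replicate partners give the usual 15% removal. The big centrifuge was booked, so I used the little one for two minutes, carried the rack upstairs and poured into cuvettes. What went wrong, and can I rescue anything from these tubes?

Almost certainly you have char fines in those three cuvettes. Orange II doesn't absorb at 800 nm, so that 0.2 comes from particles, which also inflate the dye peak. The short spin probably left a loose pellet that carrying and pouring disturbed.

If you still have the liquid, spin it in microtubes at 10,000 g or more for 10 minutes, pipette off the top beside the centrifuge, and reread once A800 is below about 0.01. If it stays gray, use a 0.22 µm syringe filter, checked first for dye loss. Samples left on the char have had extra contact time, so reread a good partner alongside.

If only the readings survive, subtracting A800 is too rough for 15% removal. Use the clean replicates and record why you excluded these three.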